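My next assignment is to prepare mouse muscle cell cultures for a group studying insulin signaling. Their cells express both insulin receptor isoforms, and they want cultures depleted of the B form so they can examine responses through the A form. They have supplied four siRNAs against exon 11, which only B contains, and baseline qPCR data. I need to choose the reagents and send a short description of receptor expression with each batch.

Most people would pick the siRNA that lowers B furthest and describe A as normal. I can't assume that. Isoforms with no target site often shift reproducibly, with the particular siRNA determining whether they rise or fall. The shift is usually smaller than the target's, but A is exactly what this group intends to study. Two batches with equal B knockdown could contain quite different amounts of it.

The evidence I know comes mainly from a few genes in mammary epithelial cells, so I can't predict a size or direction in mouse muscle. A might even stay put.

I'll find out by transfecting each siRNA alone on three occasions, alongside two independent non-targeting control transfections. Each sample gets qPCR for A, B and a shared exon, expressed as 2^(−ΔΔCt). The shared signal should approximate fB + (1 − f)A, where f is B's starting share of receptor transcripts. I'll believe any change in A that repeats beyond control noise, and choose siRNAs that lower both B and B/A. Each batch will go out with A, B and B/A listed.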